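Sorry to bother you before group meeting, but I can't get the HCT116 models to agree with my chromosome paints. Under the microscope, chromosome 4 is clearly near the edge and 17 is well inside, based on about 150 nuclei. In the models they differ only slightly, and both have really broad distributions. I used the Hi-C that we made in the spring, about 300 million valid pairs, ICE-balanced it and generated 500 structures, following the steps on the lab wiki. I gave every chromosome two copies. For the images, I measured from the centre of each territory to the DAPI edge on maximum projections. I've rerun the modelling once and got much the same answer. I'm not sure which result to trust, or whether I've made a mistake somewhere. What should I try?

Trust the paints for now: peripheral 4 and interior 17 is the expected arrangement. Your models probably omit the rare interchromosomal contacts that together position chromosomes. Check that the wiki's steps retain trans contacts and balance genome-wide, then lower any trans probability cutoff stepwise to about 0.002, using 1,000 structures so that the rarest contacts appear about twice. That's a starting value for 200 kb, so check the last few stages against your paints.

If those contacts are already included, check for random ligation. More than roughly 40 to 50% trans pairs is suspicious. Running public untreated HCT116 Hi-C (Rao 2017) through your pipeline will separate library from settings.

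Two copies is reasonable for the autosomes, but use one X, and check your stock for a translocated 17q gain. Projections distort edge distances, so project your models and measure them identically.

For group meeting, show both results and say that the models look underconstrained.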